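Dilute free cysteine does not finish condensing onto protein-bound 2,6-dicyanopyridine (DCP), even overnight, and how far it gets depends on salt. On the protein GB1, an overnight reaction with 10 mM cysteine converts neither nitrile without salt, and only one with 300 mM NaCl. Below about 100 mM cysteine, the second nitrile tends to remain unreacted. With 0.5 M cysteine and 300 mM NaCl, both react in 30 minutes.

Watch for this whenever you need both nitriles converted, as when building a lanthanoid-binding tag, and your plan calls for dilute cysteine or a salt-free buffer. You risk losing a night and carrying an unfinished tag into your measurements. The charged carboxylate of cysteine may slow the reaction, and salt may help by screening electrostatic repulsion. Alternatively, the salt effect could reflect this particular protein's surface charge.

1. After attaching DCP, remove excess reagent by exchanging into 50 mM Tris-HCl, pH 7.5, with 300 mM NaCl. The salt is for the condensation and does not speed up DCP attachment.
2. Use **0.5 M cysteine with 300 mM NaCl for 30 minutes**. These amounts are sufficient, though not established minimums. Workable accompanying conditions are 50 µM protein, 50 mM Tris-HCl and 25 °C, with 10 mM TCEP to prevent cystine precipitation. Adjust the mixture to pH 7.5.
3. Confirm conversion by intact mass before moving to a low-salt buffer or adding metal. Each cysteine adds 104 Da to the DCP-protein, so the finished tag shows **+208 Da**.

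The full recipe also gives nearly complete conversion on ERp29 and maltose binding protein, including at selenocysteine sites, and the same conditions are workable with penicillamine, which adds 132 Da per nitrile. The salt dependence itself may differ on other proteins or sites, but that is no reason to trust dilute, salt-free conditions there. On a new DCP-protein, start with 0.5 M cysteine and 300 mM NaCl, and proceed only when the mass shows that both nitriles have reacted.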